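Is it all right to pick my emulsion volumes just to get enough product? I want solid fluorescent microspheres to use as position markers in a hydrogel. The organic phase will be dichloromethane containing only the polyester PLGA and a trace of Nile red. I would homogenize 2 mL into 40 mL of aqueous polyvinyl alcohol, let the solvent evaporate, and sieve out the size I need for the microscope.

The usual approach is to choose volumes for size and yield, and its flaw is that it can sacrifice pores when you want them. PLGA blended 80/20 with the water-soluble pore former PVP in dichloromethane develops micron-scale pores at 2–2.5% organic phase relative to water, but only submicron pores at 1% and small ones or none from 3%. Your solution contains no pore former, and you want solid markers, so you have no pore size to protect. Use your 2 mL in 40 mL and sieve as usual.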